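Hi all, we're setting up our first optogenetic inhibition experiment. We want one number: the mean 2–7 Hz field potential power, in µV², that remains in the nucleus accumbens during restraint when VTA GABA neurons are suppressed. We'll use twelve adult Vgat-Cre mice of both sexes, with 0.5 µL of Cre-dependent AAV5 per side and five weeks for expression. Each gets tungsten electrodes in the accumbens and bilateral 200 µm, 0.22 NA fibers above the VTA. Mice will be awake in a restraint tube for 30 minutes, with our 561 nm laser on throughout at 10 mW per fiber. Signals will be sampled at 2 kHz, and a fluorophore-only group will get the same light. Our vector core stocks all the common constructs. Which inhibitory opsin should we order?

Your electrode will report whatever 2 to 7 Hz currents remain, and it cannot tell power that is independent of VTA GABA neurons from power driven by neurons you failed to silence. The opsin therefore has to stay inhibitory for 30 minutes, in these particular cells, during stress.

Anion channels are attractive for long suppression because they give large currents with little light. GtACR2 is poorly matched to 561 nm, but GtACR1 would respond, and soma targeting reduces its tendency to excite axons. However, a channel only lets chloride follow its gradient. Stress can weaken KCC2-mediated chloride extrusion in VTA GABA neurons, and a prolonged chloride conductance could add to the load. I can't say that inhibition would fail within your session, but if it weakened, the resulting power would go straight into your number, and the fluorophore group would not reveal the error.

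The pumps deserve the same scrutiny, because escape from either would be just as invisible. Halorhodopsin and archaerhodopsin both respond to your laser, and both could pass a test with one-second pulses. Yet if inhibition lasted only a minute, 29 of your 30 minutes would reflect poorly suppressed neurons, and you would credit their contribution to some other source. Endurance matters more than peak current.

Nothing in your design predicts which pump endures, and avoiding chloride would even favor the proton pump. It took measurement in the living animal, so far limited in scope, to find that eArch3.0 can lose its hold on VTA GABA neurons within about a minute, while eNpHR3.0 can keep suppressing them for half an hour at your light power. Labs do not all agree, and the reason for the difference is unsettled, so treat it as guidance for these cell bodies that needs local confirmation.

Order Cre-dependent eNpHR3.0 in AAV5, and use your planned 0.5 µL per side and 10 mW per fiber. First put optrodes in one or two mice and follow firing minute by minute through 30 minutes of illuminated restraint, against restraint with the laser off. Proceed with the twelve if firing stays down without drifting back. Keep the identically lit fluorophore group, since continuous light can warm the tissue.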